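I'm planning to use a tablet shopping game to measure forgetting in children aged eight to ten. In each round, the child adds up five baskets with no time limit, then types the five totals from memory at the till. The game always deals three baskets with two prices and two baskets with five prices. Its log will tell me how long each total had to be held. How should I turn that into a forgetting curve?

I must first group the totals by their own basket size and position, and compare delays only within those groups. Children this age remember answers to long sums less well, and a five-price basket is a long sum. Because the deal is fixed, totals followed by more big baskets tend to come from small ones. A raw curve would put easier totals at longer delays and could look too shallow. I'll build the curve from the matched comparisons, and estimate the big-basket cost separately, starting with each round's final total.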